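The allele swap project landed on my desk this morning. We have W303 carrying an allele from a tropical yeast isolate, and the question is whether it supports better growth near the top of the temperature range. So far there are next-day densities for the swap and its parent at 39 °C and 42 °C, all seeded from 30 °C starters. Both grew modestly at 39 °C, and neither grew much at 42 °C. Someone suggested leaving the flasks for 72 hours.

I'll work at 39 °C, where the parent is impaired but dividing. At 42 °C, too many things probably fail for one allele to help.

The bigger issue is how recently these cells left 30 °C. An advantage might not surface until around the third day of growth, and three days in one flask would add few generations once it saturates. The cells need fresh medium daily.

So I want ten lineages, from five colonies per strain, each begun at OD600 0.1 in YPD. At the same hour every day, I'll measure them and seed new flasks at 0.1, transferring 0.1 × final volume / measured OD600. Seven rounds is my starting plan. That third-day timing has little evidence behind it, so I'll watch my own trends and continue until both strains give steady daily values.

I'm fixing the analysis today as a two-sided Welch's t-test on lineage averages from the final three rounds. If just one lineage takes off, I'll suspect a new mutation and retest with independent transformants. A real allele effect should recur across lineages, day after day.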